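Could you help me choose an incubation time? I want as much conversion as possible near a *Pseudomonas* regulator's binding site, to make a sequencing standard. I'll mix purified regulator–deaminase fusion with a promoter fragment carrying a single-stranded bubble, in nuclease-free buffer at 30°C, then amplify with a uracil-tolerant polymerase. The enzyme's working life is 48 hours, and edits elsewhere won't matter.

Letting edits build up over days does raise the question of whether their carriers will be replaced meanwhile. After a gene editor is delivered to mammalian cells with a toxic reagent, the edited share can shrink, probably because less exposed neighbours outgrow those cells. Likewise, editing by fusions like yours can peak near 24 hours in bacteria and then fall, probably through competition.

That requires some carriers to reproduce or survive better than others. Your tube contains protein and DNA, with nothing dividing and nothing removing converted molecules, so conversion can only rise or level off.

Simply use the enzyme's working life. Incubate for 48 hours, stop the reaction, clean up the DNA and amplify as planned. Then sequence the product to assign your standard its value.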